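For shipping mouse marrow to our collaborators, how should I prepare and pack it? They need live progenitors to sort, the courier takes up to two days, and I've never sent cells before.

With a two-day courier, I'd freeze the marrow and send it on dry ice, which tolerates delays and lets them sort when ready.

Flush or crush femurs, tibias and hips aseptically into cold PBS with 2% FBS. Filter at 70 µm, skip red cell lysis, and spin at 300 g for five minutes. Resuspend in cold 90% FBS with 10% DMSO at 10 to 20 million cells per 1 mL cryovial. Move promptly into a controlled-rate freezing container at −80°C overnight, then ship or store in liquid nitrogen.

Put the vials in a leakproof secondary container with absorbent, inside a vented insulated box with 5 to 10 kg of dry ice. This needs UN1845 labelling and a trained shipper, so involve your shipping office early. Send on Monday or Tuesday. Your collaborators should thaw quickly at 37°C, dilute slowly into warm medium with DNase I, and include a viability dye.

If they need unfrozen cells, send cleaned, intact bones in tubes filled with medium and 2 to 10% FBS, with refrigerated gel packs. That works best overnight, as yield falls by day two.

Either way, send a spare wild-type sample first so they can check recovery.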